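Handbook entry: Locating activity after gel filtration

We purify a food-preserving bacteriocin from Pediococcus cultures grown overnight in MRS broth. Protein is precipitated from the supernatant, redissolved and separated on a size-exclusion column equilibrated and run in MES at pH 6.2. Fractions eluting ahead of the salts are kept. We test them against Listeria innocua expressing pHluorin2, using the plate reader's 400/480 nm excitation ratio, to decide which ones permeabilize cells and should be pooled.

The two excitation peaks of pHluorin2 change in relative height with cytoplasmic pH, so their ratio falls when cells become leaky in mildly acidic buffer. That reading depends on the peaks being present. Raw supernatant at pH 4–4.5 with abundant lactate can erase them despite the buffer, which is why it needs neutralizing and a check for the trough at 440 nm. Our fractions, however, leave the column in pH 6.2 buffer, with the fermentation acid left behind. Use them as collected and read the ratio normally.

1. Suspend the sensor cells in MES at pH 6.2. Intact cells hold their interior above this pH, giving the signal room to fall.
2. Prepare reference wells with column buffer alone and with nisin at 10 µg/mL. These define the intact and fully permeabilized ends of the scale in the same background as the fractions.
3. Combine each fraction 1:1 with cells and leave all wells for 30 minutes. Equal exposure makes the fractions comparable. Add no NaOH, since their pH already matches the assay.
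4. Record emission at 520 nm with excitation at 400 and 480 nm, and take R = F400/F480. Dividing compensates for small differences in cell number.
5. Convert to percent intact as 100 × (R − Rnisin)/(Rbuffer − Rnisin), and mark fractions at or below 50% as active. Scaling to the references allows comparison between plates.
6. If other inhibitors are of interest, add an equal volume of rich broth and follow absorbance at 600 nm for four hours beside untreated and antibiotic controls. This reveals compounds that stop growth without opening membranes.
7. Retest fresh aliquots of the active fractions, then pool them. Repetition guards against pipetting errors. A negative fraction may still hold bacteriocin at a dose too low for this sensor.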